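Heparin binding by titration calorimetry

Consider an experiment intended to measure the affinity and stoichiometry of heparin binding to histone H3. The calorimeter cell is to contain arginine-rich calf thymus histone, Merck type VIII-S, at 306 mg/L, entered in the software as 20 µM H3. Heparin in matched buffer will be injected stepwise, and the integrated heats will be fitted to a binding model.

The fit depends on knowing what is in the cell. By tryptic LC-MS/MS, type VIII-S consists chiefly of H4 and H2 variants, with H3 a minor constituent. The entry of 20 µM therefore overstates H3, and the heat cannot be assigned to that protein.

Before titrating, separate the lot by 15% SDS-PAGE alongside known amounts of purified core histones. Use a quantitative H3 immunoblot where bands overlap, and confirm identities by LC-MS/MS.

If the gel and blot also show little H3, accept that it is scarce in this lot. If they show considerably more than mass spectrometry suggests, short tryptic peptides may have been undercounted, and the calibrated measurement should supply the mass fraction. The H3 concentration in µM is that fraction multiplied by 306 and divided by 15.3.

Even a corrected concentration cannot separate the heats contributed by different proteins. Where other histones are substantial, report heparin bound per milligram of mixed core histones. For the affinity and stoichiometry of H3 itself, fill the cell with recombinant or individually purified H3.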